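Does a number contain only what its name says? "Hydrogen bonding" in triarylamine amides is calculated from the weakening of an infrared N–H band. After illumination it also includes weakening by radicals, which probably associate with many neutral molecules.

"Grafting" on cellulose is estimated from the polymer found after precipitation and washing. It can include abundant insoluble particles that were simply caught as the cellulose came out of solution. Both quantities are enlarged by something unnamed.

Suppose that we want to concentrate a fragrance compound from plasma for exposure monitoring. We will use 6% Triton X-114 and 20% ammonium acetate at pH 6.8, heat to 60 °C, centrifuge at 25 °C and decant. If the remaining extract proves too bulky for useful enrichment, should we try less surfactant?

"Extract" here means whatever stays behind, and will be overstated if anything else stays too. Aqueous liquid would enlarge it as radicals enlarge apparent bonding and particles enlarge apparent grafting. Cutting the surfactant might then sacrifice recovery needlessly.

First examine an undecanted tube. Plasma with 20–30% ammonium acetate can form aqueous layers on both sides of the surfactant, and decanting clears only the upper side. If so, decant and withdraw the lower layer slowly by microsyringe. Do this before adding solvent, which would merge the liquids, and recalculate enrichment from the surfactant volume alone.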